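Does removing the source of a signal guarantee a low reading? Fluorescent tension sensors lacking one anchor should feel no force, yet in tissue they can read higher than intact sensors, possibly through unintended attachments. Subtraction then implies negative tension. Any comparator with its own signal can conceal a real one.

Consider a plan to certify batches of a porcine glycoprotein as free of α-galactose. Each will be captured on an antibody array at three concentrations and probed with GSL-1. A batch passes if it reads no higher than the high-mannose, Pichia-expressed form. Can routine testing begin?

Like the truncated sensor, the yeast form is assumed silent because something is missing from it. Should it bind GSL-1, batches that still carry galactose would pass.

This nominally galactose-specific lectin can indeed bind yeast protein showing only high-mannose N-glycans, at higher inputs even more than it binds a galactosylated form. The cause is unsettled and laboratories report differing results, so first test the yeast form against buffer at all three concentrations.

Base the limit on porcine protein digested with α-galactosidase plus α-N-acetylgalactosaminidase, with removal verified and capture matched. Use the mean of replicate digested wells plus three standard deviations. Hold back any batch that exceeds this limit, and see whether digestion lowers its signal relative to a mock digest.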